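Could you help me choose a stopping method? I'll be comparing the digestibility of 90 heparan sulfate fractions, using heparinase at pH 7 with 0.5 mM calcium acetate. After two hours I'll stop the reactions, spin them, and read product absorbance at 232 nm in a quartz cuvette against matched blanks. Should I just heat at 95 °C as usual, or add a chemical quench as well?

Heating leaves the buffer's calcium behind, so the choice depends on whether anything downstream is vulnerable to it. Sometimes a quench earns its place that way. People who inject these digests onto BEH Amide columns add EDTA to 2.5 mM after digestion, because separation reportedly falls off without it, probably owing to calcium, and overlapping isomers then read high.

That problem requires a column and a separation to lose. Your samples end up in a cuvette, where you measure all the unsaturated products together and the blank accounts for the buffer. A quench would only duplicate what the heat does. Use heat alone: give the sealed tubes ten minutes at 95 °C, cool them, spin and read.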